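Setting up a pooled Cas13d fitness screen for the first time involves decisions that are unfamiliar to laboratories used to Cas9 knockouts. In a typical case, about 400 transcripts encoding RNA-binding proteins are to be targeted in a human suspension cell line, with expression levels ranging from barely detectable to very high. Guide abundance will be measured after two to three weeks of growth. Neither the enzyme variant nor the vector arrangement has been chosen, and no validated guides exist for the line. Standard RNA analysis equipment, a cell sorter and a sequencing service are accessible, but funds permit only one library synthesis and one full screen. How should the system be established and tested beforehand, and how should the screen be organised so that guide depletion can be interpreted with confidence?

Spend your effort on a pilot before ordering the library, because collateral cleavage can make guides against abundant transcripts drop out regardless of gene function.

Compare inducible RfxCas13d and hfCas13d in sorted populations, delivering guides on a separate lentivirus, since Cas13d can process its guide out of a combined vector's RNA during packaging. Test three guides each against a surface marker, two essential genes and several dispensable transcripts spanning your expression range. Measure knockdown, early loss of an untargeted fluorescent reporter relative to each enzyme's non-targeting control, and competitive growth over three weeks. Don't rank or reject enzymes on rRNA integrity, which can look normal despite widespread transcriptome changes. Choose the enzyme and lowest dose that deplete essential controls while sparing abundant dispensable ones and the reporter. If neither does, use CRISPRi. The reporter's sensitivity is uncertain with viral delivery and endogenous targets, so settle a close choice by RNA-seq.

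Design about eight to ten nonoverlapping guides per gene with a tool such as TIGER, targeting exons expressed in your line. Add roughly 250 non-targeting guides, 150 against essential genes and 400 against expression-matched nonessential transcripts, giving about 5,000 at most.

Transduce three replicates at an MOI near 0.3 and maintain 1,000 cells per guide, including through genomic DNA extraction and PCR. Collect samples before induction and at days 7, 14 and 21, keep an uninduced arm, and sequence around 500 reads per guide.

Score genes against the expression-matched controls and require several concordant guides. Treat negatives as inconclusive, especially for barely expressed genes, and confirm key hits by CRISPRi or guide-resistant rescue.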